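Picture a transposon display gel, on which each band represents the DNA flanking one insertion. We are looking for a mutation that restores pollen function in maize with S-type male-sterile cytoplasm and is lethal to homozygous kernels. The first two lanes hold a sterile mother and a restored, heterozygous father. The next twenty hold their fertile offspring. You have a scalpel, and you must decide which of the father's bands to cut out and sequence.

Most of you would choose a band that runs through all twenty offspring. Please also take the bands with a few gaps.

Think about the father's pollen. Grains without his restorer fail, unless they have acquired another one. Knocking out any of many genes will do it, and the cross selects those grains for you. Their offspring are fertile, yet the band you want is truly missing. You could rerun that gel forever and the gap would remain.

First, work out the risk. With n plants and an independent exception rate e, insisting on every lane loses the band with probability 1 − (1 − e)^n. Suppose e is 5%. With twenty plants, you lose it nearly two times in three. We have little evidence on the actual rate, so revise it as you genotype.

Second, add the binomial probabilities of zero, one, two and more exceptions until you pass 95%. Here you need to allow three, so cut out paternal bands present in at least seventeen offspring. An unlinked heterozygous band passes only about once in a thousand tries. If you later add grandchildren, count gaps throughout one branch as a single possible event.

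Third, investigate the gaps. Confirm each by PCR, then cross that plant with a known heterozygote in S cytoplasm. Normal kernels mean a different restorer, and your band survives. About half defective kernels means the same gene, and your band is in trouble. This test works only because our restorer has a seed phenotype.

Fourth, separate linked bands. Pollinate a carrier with a normal-cytoplasm nonrestorer, find recombinants, and see which band stays with roughly 50% starch-filled pollen.

Finally, confirm the gene with independent alleles that restore fertility and fail to complement the kernel defect. You will reach that step only if you kept the right band at the start.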